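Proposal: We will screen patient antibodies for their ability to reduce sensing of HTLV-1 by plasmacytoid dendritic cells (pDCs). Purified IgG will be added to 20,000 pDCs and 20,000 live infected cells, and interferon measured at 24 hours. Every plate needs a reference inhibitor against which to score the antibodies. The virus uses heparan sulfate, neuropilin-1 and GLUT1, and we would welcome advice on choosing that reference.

Review: Your virus arrives on whole cells, whereas the obvious candidates are known for blocking free particles. Material embedded in a surface layer may be out of a soluble competitor's reach, and a competitor that grips at many points may draw cells together.

Your receptor list suggests heparin and the neuropilin ligand VEGF165. However, VEGF165 reduces binding of free virions and not of cell-associated virus, while heparin probably tethers the virus-bearing matrix to pDCs. Your reference could sit at or above the untreated signal, making the inhibition scores meaningless.

On the limited evidence available, 50 U/mL heparin increases both contacts and interferon in these co-cultures, with no detectable change in transmission. Use the envelope's receptor-binding domain, which lowers viral binding, interferon and transmission in co-culture. Titrate it on your own infected line, and score antibodies within each pDC donor. For any hit, count conjugates at 4–5 hours and run a separate reporter T cell assay before claiming that it also affects contact or transmission.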